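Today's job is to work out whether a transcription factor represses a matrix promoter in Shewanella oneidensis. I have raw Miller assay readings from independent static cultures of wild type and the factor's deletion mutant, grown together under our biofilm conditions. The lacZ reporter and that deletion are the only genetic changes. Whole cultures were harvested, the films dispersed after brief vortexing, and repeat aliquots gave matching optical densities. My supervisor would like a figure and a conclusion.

First, do these strains represent the cells we care about? I would worry if someone had removed a matrix biosynthesis gene to stop clumping. That can change a regulator's effect on the promoter, and I would then need the comparison in both backgrounds. Here the matrix genes are intact in both strains and the films disperse evenly. I already have the relevant pair, with usable density readings, so the ordinary comparison is enough.

1. I'll subtract the blanks and confirm that the readings fall within the instrument's linear range.

2. I'll convert each reaction to Miller units: 1000 × (A420 − 1.75 × A550) / (minutes × milliliters assayed × OD600). The matching aliquots support using OD600 as it stands.

3. I'll average technical repeats within each culture, so that each independently grown culture counts once.

4. I'll compare log activities between the strains with Welch's t-test. Transforming the difference and its confidence limits back gives me the fold change, mutant over wild type, with an interval.

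5. I'll also give the absolute difference in Miller units, because a striking ratio between two very low activities may mean little.

6. I'll plot every culture as a point and state the growth conditions in the legend.

If the mutant is substantially higher, I'll write that the factor reduces this promoter's activity in static biofilm cultures. A reporter can't tell me whether it does so by binding the promoter directly. If the strains are close and the interval is narrow, I'll write that the factor has little effect on this promoter, and suggest looking at other matrix components should there be a biofilm phenotype left to explain.

No further strains are needed for this question. I can make the figure this afternoon.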